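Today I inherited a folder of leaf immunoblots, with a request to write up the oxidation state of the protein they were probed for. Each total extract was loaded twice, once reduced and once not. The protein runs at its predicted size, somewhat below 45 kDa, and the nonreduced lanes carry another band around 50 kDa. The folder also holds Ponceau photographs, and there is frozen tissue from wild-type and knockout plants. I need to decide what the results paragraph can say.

It is tempting to write "disulfide-linked form," but 50 kDa in a leaf sample means I should think of Rubisco first. Its large subunit can light up nonspecifically more without reductant than with it. The paired lanes alone cannot distinguish that from a complex.

The Ponceau photographs are my starting point. Does the extra band sit on the heavy Rubisco stripe and copy its curves? If so, background is my working assignment. I also want to know whether the main band loses intensity in those lanes, though that is only supporting evidence.

Then I will extract the frozen tissue and run both genotypes nonreduced. A reduced knockout lane would miss the very background I am testing. If the knockout keeps the band, it is off-target. If only wild type has it at equal loading, a real complex becomes plausible. Little is known about how widely this artifact occurs, so I cannot skip the test.

For now I will write that the band may reflect Rubisco and was left unassigned, and that disulfides are not ruled out.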